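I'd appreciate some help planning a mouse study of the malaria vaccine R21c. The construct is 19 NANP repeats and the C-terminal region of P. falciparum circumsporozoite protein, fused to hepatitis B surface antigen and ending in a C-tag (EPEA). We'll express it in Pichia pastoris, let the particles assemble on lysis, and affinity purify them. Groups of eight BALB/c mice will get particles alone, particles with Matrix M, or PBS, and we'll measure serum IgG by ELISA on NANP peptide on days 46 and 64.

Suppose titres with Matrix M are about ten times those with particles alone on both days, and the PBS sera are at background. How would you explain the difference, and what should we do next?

I first wonder about the C-tag, since EPEA is repeated across the particle and could raise antibodies of its own. To explain a tenfold difference, those antibodies would have to supply most of the ELISA signal. But the plate carries NANP peptide, which lacks EPEA, and a four-residue tag is probably a weak immunogen beside 19 NANP repeats. I would expect a negligible contribution. Antibodies to hepatitis B surface antigen or residual yeast proteins should likewise go undetected on this peptide, and the background PBS sera argue against general serum stickiness.

That leaves a familiar mechanism. The repetitive particle stimulates B cells on its own, while the saponin adjuvant Matrix M recruits and activates antigen-presenting cells and strengthens T cell help and germinal centre responses. A tenfold gain is reasonable, and seeing it on both days argues against a brief difference in timing.

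I would read this as real adjuvant enhancement of anti-NANP IgG and take R21c with Matrix M forward. Next I would measure avidity, IgG subclasses, later titres and responses to the C-terminal region, using untagged antigen. Since titre alone does not establish protection, I would then compare the groups in an established mouse sporozoite protection assay, including an adjuvant-only control.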